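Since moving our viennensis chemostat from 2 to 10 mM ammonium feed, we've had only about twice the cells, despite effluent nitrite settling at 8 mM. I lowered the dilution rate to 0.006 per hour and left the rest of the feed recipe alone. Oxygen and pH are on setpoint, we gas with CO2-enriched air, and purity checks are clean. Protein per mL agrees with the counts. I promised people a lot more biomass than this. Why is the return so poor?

My best bet is that the unchanged feed is now short of pyruvate. It is used up scavenging the peroxide the cells produce, so demand rises with ammonia oxidized. When it runs short, growth can stop while oxidation continues, which fits your four times as much nitrite for twice the cells.

Raise feed pyruvate to at least half the ammonium concentration, so 5 mM, and bring the vessel to that level directly. This is a working ratio and the exact minimum is uncertain, so confirm recovery by counts or protein. Keep checking purity, since pyruvate encourages bacteria.

Iron or copper could also be limiting. Next comes maintenance: at 0.006 per hour, cells stay about a week and spend more of their energy surviving. Nitrite at 8 mM is unlikely to explain so large a loss. Also inspect the walls and probes, since biofilm makes nitrite without appearing in your counts or protein.

To separate these, confirm residual ammonium before dosing the vessel, then split fresh culture into duplicate buffered bottles with no addition, doubled iron and trace metals, 5 mM pyruvate, or both. Follow protein gained per nitrite formed for a week. If none helps, compare fresh medium cultures with and without 8 mM nitrite.

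Add whatever else helps to the feed, raising copper cautiously because excess is toxic. Then step the dilution rate up, allowing three volume changes before judging and watching residual ammonium, since the richer feed may not support your old rate. If nitrite is responsible or nothing helps, use 4 to 5 mM feed with 2.5 mM pyruvate at a faster rate and harvest chilled effluent. Daily output is cell density times flow, so a thinner culture may well deliver your promised biomass sooner.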